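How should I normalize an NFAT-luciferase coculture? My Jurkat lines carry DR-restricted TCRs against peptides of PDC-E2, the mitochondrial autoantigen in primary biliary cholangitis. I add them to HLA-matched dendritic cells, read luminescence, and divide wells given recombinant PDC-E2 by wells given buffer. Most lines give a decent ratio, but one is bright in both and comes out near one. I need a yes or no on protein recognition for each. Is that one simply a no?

You can't tell yet. Dendritic cells have mitochondria and therefore their own PDC-E2. If its peptide reaches HLA-DR, your denominator contains the very response you are testing for, and division hides it.

First read the bright line without presenters. Light that persists points to tonic reporter activity. Next comes the key experiment: give buffer-only cocultures 10 µg/mL of either DR-blocking antibody or isotype. Treat the protein wells likewise, and repeat everything with that donor's monocytes or PBMCs.

Work in light units, separately for each presenter:

A = protein wells − buffer wells

B = buffer with isotype − buffer with blocker

Let replicates and an irrelevant TCR define the noise. A positive A that disappears under blockade supports recognition of supplied protein. A large B means the line stays on your list, and A may become visible on the less potent presenters.

I wouldn't claim endogenous PDC-E2 from B alone, since precedent is sparse and alloreactivity or cross-reactivity would also be blocked. Try other donors who share only the restricting allele, then knock down PDC-E2 in the presenters.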